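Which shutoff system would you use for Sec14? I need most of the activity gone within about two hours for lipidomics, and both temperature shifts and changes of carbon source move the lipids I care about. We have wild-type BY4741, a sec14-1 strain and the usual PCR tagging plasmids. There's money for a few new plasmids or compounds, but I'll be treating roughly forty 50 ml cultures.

I'd use AID2, which pairs OsTIR1(F74G) with 5-Ph-IAA. It works in glucose at constant temperature, has little basal degradation, and often clears targets within an hour. At 1 µM, your two litres need only about 0.5 mg of compound.

1. Order an integrating OsTIR1(F74G) plasmid with a constitutive promoter, a mini-AID tagging cassette with an epitope, and 5 mg of 5-Ph-IAA.
2. Integrate TIR1 into BY4741 and tag SEC14 at its C terminus. Check that untreated growth and lipids match the parent.
3. Add 1 µM compound in log phase and blot at 0, 30, 60 and 120 minutes, aiming for over 90% loss.
4. Confirm loss of function by invertase secretion, with sec14-1 at 37°C as a positive control for this pilot only.
5. Include DMSO and compound-treated TIR1-only controls in the lipidomics. Keep inositol and choline constant, since both affect the phenotype.

If depletion is incomplete, try 5 µM or a triple mini-AID tag. Classic AID with 500 µM IAA is reasonable if you can borrow it, but it is leakier, and that much auxin can inhibit TORC1. The NPPM Sec14 inhibitors are the best alternative if tagging impairs function, though you'd need to check availability and price at your volume. Promoter shutoffs are too slow because existing Sec14 must dilute out.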